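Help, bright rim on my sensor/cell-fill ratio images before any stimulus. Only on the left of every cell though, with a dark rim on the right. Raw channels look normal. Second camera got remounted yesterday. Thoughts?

Your channels are almost certainly misregistered after the remount. Even a subpixel shift produces opposing bright and dark rims when you divide the images.

Image multicolour beads on both cameras, fit an affine transform to cover shift, rotation and scale, and apply it to one channel. Then subtract background, mask and recalculate the ratio. The rims should disappear, and the same transform will rescue everything taken since the remount, provided the camera hasn't moved again.

Without beads, use a fixed sample with fine structure visible in both channels. If the offset exceeds a few pixels or the cameras focus at different heights, reseat the camera, but take calibration images first so you can still correct your existing data.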